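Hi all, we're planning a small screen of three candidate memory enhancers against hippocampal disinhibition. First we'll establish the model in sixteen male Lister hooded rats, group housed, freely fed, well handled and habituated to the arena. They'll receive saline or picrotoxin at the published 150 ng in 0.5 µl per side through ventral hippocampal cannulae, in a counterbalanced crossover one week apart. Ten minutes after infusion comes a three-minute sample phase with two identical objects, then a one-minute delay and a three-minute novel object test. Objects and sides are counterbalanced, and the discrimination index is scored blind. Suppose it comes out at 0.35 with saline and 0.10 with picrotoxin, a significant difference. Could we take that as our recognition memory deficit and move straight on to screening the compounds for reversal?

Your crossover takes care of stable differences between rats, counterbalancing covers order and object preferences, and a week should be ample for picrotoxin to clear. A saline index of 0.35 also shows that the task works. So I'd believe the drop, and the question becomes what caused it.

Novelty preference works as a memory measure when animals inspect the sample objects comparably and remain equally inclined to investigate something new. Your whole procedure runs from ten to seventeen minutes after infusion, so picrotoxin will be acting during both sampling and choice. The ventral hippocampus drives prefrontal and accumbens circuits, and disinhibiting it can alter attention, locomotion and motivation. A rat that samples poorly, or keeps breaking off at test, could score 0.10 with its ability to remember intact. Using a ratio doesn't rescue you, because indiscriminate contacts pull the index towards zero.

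Think about which compounds would win your screen without improving memory. A mild sedative might, by settling a restless rat. Since you are blocking GABA-A receptors, an antiepileptic might too, if the infusion provokes seizure activity. Your only protection against that is that the dose is published, and nothing in your plan records whether it behaves as advertised.

I couldn't tell from the design that it would misbehave. It took experimental data, still fairly sparse, to suggest that 150 ng in the ventral hippocampus can cause seizure-related signs in many unstressed rats and cut their sampling. The signs emerge about five to thirty minutes after infusion, which covers your entire task. Laboratories differ on this, and it isn't established that seizures cause the poor score, so you need to look in your own animals.

I'd hold the screen and call the result reduced novelty preference. Video each rat for that half hour, and have a blinded observer log wet dog shakes, twitching, wild running and convulsions. Compare object contact and movement between treatments as well. If picrotoxin produces signs or poorer sampling, halve the dose and reassess. Bring in the compounds when the index still falls in rats that sample normally and show no signs.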